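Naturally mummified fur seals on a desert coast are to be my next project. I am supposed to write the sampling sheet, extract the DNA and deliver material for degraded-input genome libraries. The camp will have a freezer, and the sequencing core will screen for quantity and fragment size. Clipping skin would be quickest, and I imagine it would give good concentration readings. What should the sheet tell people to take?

Good concentrations wouldn't show that the pieces are long enough, so I need electrophoresis on every extract. I also shouldn't settle on skin just for yield. With mummified common dolphins in western Portugal and one column kit, skin provides more and cleaner DNA, yet frozen muscle provides longer fragments. Other labs' results are mixed, and I have a different animal in a different climate, so for me this is a reason to compare tissues.

I'll use a few seals, with skin and muscle each stored both frozen and in ethanol. Digestion times must match, because skin's usual overnight treatment could itself shorten the DNA. Alongside the gel I'll need a long PCR with seal-specific primers, as an impressive smear could be microbial.

The collectors can't wait for that answer, and muscle may yield very little, so they must bring spare. The sheet will ask for abundant muscle, including deep tissue, at −20 °C, and skin in 96% ethanol. Frozen muscle will be my working choice unless something else amplifies long seal DNA better.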